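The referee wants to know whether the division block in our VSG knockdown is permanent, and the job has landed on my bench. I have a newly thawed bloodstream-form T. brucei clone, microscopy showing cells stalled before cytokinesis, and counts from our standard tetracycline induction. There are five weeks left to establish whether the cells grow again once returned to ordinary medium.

I need a switch that turns fully on and then really turns off. Any inducer beyond what arrests the cells only adds carryover, which could make me underestimate recovery.

Week one therefore goes to a doxycycline series centred on 300 pg/ml, spanning 30 pg/ml to 3 ng/ml in tetracycline-free serum, with untreated and fully induced controls. Finding that 300 works won't be enough. If 100 also matches full induction in every repeat, I take 100.

Would less stable tetracycline be safer? It needs around 2 ng/ml and reportedly fluctuates more between experiments, though that difference is unquantified. Doxycycline this dilute can be removed well enough, so I'll choose it and check consistency in my clone.

Next I'll induce 3×10^5 cells per ml for 12 hours, pellet, wash in 20 ml and resuspend with selection drugs only. I'll track growth and VSG mRNA for at least three days, expecting perhaps a day's lag. Before claiming reversibility, I want renewed arrest with 1 µg/ml tetracycline, plus cloning efficiencies at washout, because perhaps only a minority recovers.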